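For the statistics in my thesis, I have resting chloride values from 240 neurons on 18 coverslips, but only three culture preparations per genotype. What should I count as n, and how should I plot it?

Count the independent culture preparations, so n = 3 per genotype. Genotype belongs to the animals each culture came from, and neurons sharing a preparation or coverslip aren't independent. Treating all 240 as replicates would make your p-value misleadingly small.

I would average the neurons on each coverslip, then average the coverslips within each preparation, giving three values per genotype. Compare these with Welch's t-test. If the genotypes were prepared and imaged side by side as matched pairs, such as littermates, use a paired t-test instead, choosing by design before seeing the result. Report the difference with its 95% confidence interval. Avoid the Mann-Whitney test, since with three per group its two-sided p-value cannot fall below 0.1.

A good alternative, especially if cell counts are very uneven, is a mixed model with genotype as a fixed effect and random intercepts for preparation and for coverslip within preparation. Use Kenward-Roger or Satterthwaite degrees of freedom, and expect a similar answer. If the chloride values are strongly skewed, log-transform them for either analysis.

For the figure, use a SuperPlot. Show the neurons as small, faint dots colored by preparation, and overlay the three preparation means as large symbols in matching colors. Add the mean and SD of those three values, and connect matched preparations if they were paired. The legend could read, "n = 3 independent cultures per genotype (240 neurons on 18 coverslips in total); statistics were performed on culture means." Give the counts for each genotype too, and state how many animals and litters contributed.

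With three preparations you can reliably detect only large effects, so a nonsignificant result doesn't show that the genotypes are the same. If you have time for more experiments, two or three more cultures per genotype will help far more than extra neurons per coverslip. Fix that number before you start.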